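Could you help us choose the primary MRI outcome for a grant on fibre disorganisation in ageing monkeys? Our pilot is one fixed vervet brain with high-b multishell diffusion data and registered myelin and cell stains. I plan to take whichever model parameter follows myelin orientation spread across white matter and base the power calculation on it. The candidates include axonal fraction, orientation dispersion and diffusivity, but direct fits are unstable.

A quick regression on spread could have you powering the grant for axon loss by mistake. Dispersed voxels tend to be myelin-poor, and density contributes a small spherical mean shift, which is the main thing distinguishing lost axons from dispersed ones.

The essential fix is to model each shell's mean and l=2 anisotropy using density and dispersion from both stains simultaneously, centred, with an intercept.

Next, scale the myelin dispersion coefficient by that metric's 0.1th to 99.9th percentile range. Call this Δy and bootstrap its covariance C. From roughly 20,000 plausible parameter sets, learn the mean μ and covariance Σ of each candidate's signal derivative at your intercept, trading fractions in pairs. Evaluate Δy ~ N(aμ, a²Σ + C), integrate out the signed change a, and convert to probabilities.

Before naming an outcome, inspect the winner's chi-squared distance from Δy, since the best candidate may still be wrong. See whether dropping the covariates changes it, too. Support for this procedure is limited, and unmyelinated axons remain unaccounted for, so budget for confirmation in another brain.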